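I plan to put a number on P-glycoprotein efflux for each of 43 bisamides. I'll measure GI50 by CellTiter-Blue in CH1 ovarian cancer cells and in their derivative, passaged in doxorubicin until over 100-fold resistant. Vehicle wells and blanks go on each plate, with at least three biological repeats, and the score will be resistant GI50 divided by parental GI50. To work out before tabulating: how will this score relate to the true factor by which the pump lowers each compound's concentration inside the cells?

If growth is halved at the same free intracellular concentration in both lines, the GI50 ratio equals the extra external concentration needed to overcome the pump. The question is whether anything else acts unequally on the two lines.

Doxorubicin is the first candidate, since selection can also alter topoisomerase II, apoptosis or other transporters. However, resistance above 100-fold is typical of strong P-glycoprotein overexpression, and changes specific to doxorubicin's action should matter little to unrelated bisamides. A general change in sensitivity would have to shift GI50 severalfold to disturb the main classification, and would show up as a raised floor across the series. Residual doxorubicin could add stress or compete for transport, but ordinary drug-free passage before plating removes it.

The remaining materials largely cancel. DMSO is matched by the vehicle wells. Serum and plastic bind lipophilic compounds, but remove similar fractions in both lines unless binding saturates or the compound precipitates. CellTiter-Blue reports resazurin reduction, and any difference between the lines in metabolism or dye handling is mostly removed by normalising each to its own vehicle wells. These effects are likely small beside substantial efflux.

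The pump itself can saturate. A weak compound tested at high concentrations may partly overwhelm it, so its ratio can understate efflux at lower doses. This limits extrapolation, but the ratio still describes the concentrations tested.

The score should therefore approximate the fold reduction in free intracellular concentration in resistant cells relative to parental cells, and give a sound ranking. A score near one means little net efflux effect, and ten means roughly tenfold lower exposure for a given external concentration. It reflects pumping relative to passive entry at this line's pump level, and will understate the absolute factor if parental cells also pump appreciably. Unreached resistant GI50 values should be tabulated as lower bounds. Collapse of a few high ratios with a P-glycoprotein inhibitor would confirm the attribution.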